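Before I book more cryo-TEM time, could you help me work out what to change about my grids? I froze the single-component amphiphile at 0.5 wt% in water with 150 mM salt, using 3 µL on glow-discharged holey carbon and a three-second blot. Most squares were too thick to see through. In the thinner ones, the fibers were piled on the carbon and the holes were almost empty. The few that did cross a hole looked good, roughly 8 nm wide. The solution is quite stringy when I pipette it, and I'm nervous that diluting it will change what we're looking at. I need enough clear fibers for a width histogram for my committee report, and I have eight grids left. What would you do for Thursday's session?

I'd dilute just before freezing and blot longer, since viscosity is probably causing the thick ice. Long fibers often survive brief dilution, and you can check widths against your existing 8 nm images.

- Freeze two grids at 0.5 wt% with 6 and 10 second blots as references.
- Freeze two each at 0.2 and 0.1 wt%, diluted in the same 150 mM salt, blotting for 4 and 6 seconds.
- Screen those, then use the last two for the best condition. If holes remain empty, apply sample twice, blotting between, to saturate the carbon.

Glow-discharge freshly, use a cut tip and wait 30 seconds before blotting at full humidity. Aim for 100 separate fibers across several squares. Negative stain is a reasonable fallback for the report, though drying can alter widths.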